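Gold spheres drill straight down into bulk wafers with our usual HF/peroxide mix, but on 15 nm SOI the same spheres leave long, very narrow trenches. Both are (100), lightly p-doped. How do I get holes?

Lower the peroxide first, to about 16 to 20 mM, keeping the HF concentrated. Most likely the spheres get through the 15 nm almost immediately, meet the buried oxide, and then travel sideways while there's ample oxidant. In bulk wafers they can keep going down, so even an HF-rich mix that works there can cut trenches here.

Try freshly mixed water, 49% HF and 30% peroxide at 160:320:1 by volume for about 60 seconds, quenching promptly in plenty of water. Small splashes can kill, so use 10 to 20 µL drops with full HF precautions. Spheres of 20 nm or more should detach and leave round holes only 4 to 5 nm wide, while 10 nm ones sink through and leave holes about their own size.

The right peroxide level may differ with your doping or HF strength, so check by SEM and halve it if trenches persist. You can also try 5, 15 and 30 seconds. Holes that lengthen into trenches with time, with gold at one end, mean the spheres are still etching after breakthrough.

If even the earliest marks are shallow tracks, the particles are wandering before they break through. Lower peroxide should help there too. Keep the bath still, and anchor sparse, single spheres with polylysine.

To check that holes go through, look for optically visible halos where HF has undercut the oxide. Circular ones indicate round holes. For larger halos or cavities, follow with HF alone, since the gold barely etches without oxidant, ideally after stripping it with iodine/iodide.

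If there's no usable window, lithographic gold discs tend to wander less, or you can use electron-beam patterning and a short dry etch.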